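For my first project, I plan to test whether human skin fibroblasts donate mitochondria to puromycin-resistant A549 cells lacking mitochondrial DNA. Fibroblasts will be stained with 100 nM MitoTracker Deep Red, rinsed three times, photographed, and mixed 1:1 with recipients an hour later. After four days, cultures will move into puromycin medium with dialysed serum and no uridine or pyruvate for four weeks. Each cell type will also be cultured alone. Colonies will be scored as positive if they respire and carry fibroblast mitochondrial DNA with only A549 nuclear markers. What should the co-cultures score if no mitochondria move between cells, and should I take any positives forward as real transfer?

Let's suppose nothing moves and see what we have left after selection. A549 cells without mitochondrial DNA cannot respire and need uridine and pyruvate, which dialysed serum will not supply. Fibroblasts might feed them briefly, but puromycin ends that support within days, leaving weeks in which neither parent should grow. The single cultures tell us whether either escapes.

Now we consider the stain. MitoTracker can leak from rinsed cells and label their neighbours without any organelle moving, so red recipients would prove little. But we are not scoring fluorescence, and dye cannot supply a genome. Staining and photography could also injure the donor mitochondria or encourage their release. That might alter the frequency of transfer, though probably modestly at 100 nM with brief imaging, and it cannot produce a positive without transfer.

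Puromycin leaves us with dead fibroblasts, whose DNA could stick to recipients and amplify by PCR. However, four weeks of medium changes dilute that debris, and adherent DNA does not restore respiration. A recipient that recovered through residual mitochondrial DNA of its own would carry the A549 sequence and should also appear in the A549-only culture. If a recipient instead took up working mitochondria from a dying donor, we would still have transfer.

Finally, fusion could give us a respiring, puromycin-resistant hybrid, but that would carry fibroblast nuclear markers and fail our criteria. Transient fusion without retention of the donor nucleus would pass, and rightly so, since fibroblast mitochondria would now be propagating in an A549 cell.

We therefore expect zero positive colonies if no mitochondria move, and there is little risk of an artefact meeting all the criteria together. We can run the experiment as planned and take positives forward as real transfer, although they will not tell us the route.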